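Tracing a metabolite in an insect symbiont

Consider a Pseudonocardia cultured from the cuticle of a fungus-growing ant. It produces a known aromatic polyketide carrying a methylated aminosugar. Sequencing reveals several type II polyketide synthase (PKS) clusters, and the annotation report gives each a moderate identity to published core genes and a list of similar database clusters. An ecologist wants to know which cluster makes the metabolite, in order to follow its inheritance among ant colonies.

Reports of this kind are generated by aligning genes with deposited sequences, some fragmentary or only tentatively assigned. Because core PKS genes are conserved across different products, the scores mainly measure kinship. The actual producer may score below a rival on every core gene, while only the rival matches a structural relative's cluster. A near-identical match across a complete, experimentally verified cluster remains strong evidence, but moderate matches supply only a shortlist.

To choose among them, list the enzymes needed to build, methylate and attach the aminosugar. Locate them throughout the genome using tblastn and characterized proteins. Provisionally credit the whole metabolite to the cluster combining the full set with a complete minimal PKS, even if it ranks lower. Do not reserve backbone synthesis for the higher scorer unless a missing function or an experiment requires cooperation. Tailoring genes shared by the candidates cannot settle the question.

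This practice has a small evidence base and inconsistent outcomes between laboratories. Check each assignment by comparing all candidates' expression under producing and nonproducing conditions, followed by ketosynthase inactivation and complementation.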